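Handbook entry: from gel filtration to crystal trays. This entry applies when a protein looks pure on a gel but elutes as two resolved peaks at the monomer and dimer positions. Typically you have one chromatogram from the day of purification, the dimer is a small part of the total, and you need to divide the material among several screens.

Most people screen the big peak, or combine the two on finding that they interconvert. Either choice can miss a species that crystallizes only when freshly isolated.

1. Store a third to a half at 4 °C and several mg/mL. A minor dimer can become the majority in days, whereas dilution works against it.
2. Separate the remainder and set drops immediately. Leave out the valley fractions, which are mixed.
3. Make identical analytical injections of the stored portion daily for at least three days, because one night may reveal little. Calculate dimer area / (monomer area + dimer area).
4. Separate that portion when the value steadies, to collect the most dimer. Abandon ageing if the ratio never moves, aggregates build up or recovery declines.
5. Screen both pools at once under matched conditions, since abundance does not predict success and waiting lets the mixture return.
6. Flash-freeze spare aliquots promptly to halt exchange, and confirm this by running a thawed one.

This practice has little evidence behind it. Log the species and time since elution for every tray to learn what your protein needs.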